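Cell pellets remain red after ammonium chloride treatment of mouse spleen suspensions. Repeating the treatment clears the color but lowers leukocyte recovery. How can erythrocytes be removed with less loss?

Aim for one effective lysis and accept a faintly pink pellet. A few residual erythrocytes rarely interfere with staining or culture, whereas each repeat adds both ammonium chloride exposure and centrifugation losses.

The likely reasons the first round fails, in order, are these:

1. The pellet is poorly dispersed or the buffer is diluted by leftover medium. Pass the spleen through a 70 µm strainer, spin, aspirate thoroughly and flick the pellet loose. Add 3 to 5 mL of lysis buffer per spleen while mixing, and more for enlarged spleens.
2. The treatment is too cold or too short. Bring the buffer to room temperature and start with three minutes, swirling once or twice. Work in small batches so that every tube gets the same exposure.
3. The buffer has deteriorated or was made incorrectly. Prepare fresh ACK with 150 mM ammonium chloride, 10 mM potassium bicarbonate and 0.1 mM EDTA, pH 7.2 to 7.4. Dilute commercial concentrates in water, since PBS impairs lysis.

Stop the reaction with at least five volumes of cold medium or PBS containing 2% serum, and spin at 300 to 400 g for five minutes. Resuspend promptly and filter again. If the suspension is stringy, treat it with about 50 µg/mL DNase I in EDTA-free medium before filtering, because released DNA traps live leukocytes.

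To find the cause quickly, split one well-dispersed spleen and compare current and fresh buffer for two, three and five minutes, keeping an unlysed aliquot. If both buffers now work, handling was the problem. Choose the shortest adequate treatment, counting with acridine orange and propidium iodide or CD45 staining and counting beads. Erythrocytes can inflate trypan blue counts, so some of your apparent loss may simply be their removal.

If recovery remains poor, skip lysis and use anti-Ter119 magnetic depletion or a mouse density medium such as Lympholyte-M, which also removes many granulocytes. Many negative selection kits already deplete erythrocytes and need no lysis.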